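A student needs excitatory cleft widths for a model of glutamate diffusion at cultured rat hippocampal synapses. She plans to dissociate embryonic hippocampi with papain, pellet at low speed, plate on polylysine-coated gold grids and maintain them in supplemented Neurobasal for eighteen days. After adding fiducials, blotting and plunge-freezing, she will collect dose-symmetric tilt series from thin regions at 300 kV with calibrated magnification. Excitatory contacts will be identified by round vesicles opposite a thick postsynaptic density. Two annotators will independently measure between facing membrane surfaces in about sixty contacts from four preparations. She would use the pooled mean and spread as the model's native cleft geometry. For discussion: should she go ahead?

What could change a cleft's width between the living culture and our measurement? Papain can cleave the adhesion proteins that span it, but the enzyme is used only at dissociation. The synapses form over the following eighteen days from newly made proteins, so neither digestion nor gentle pelleting should leave a mark on them.

Next we have preservation. Plunge-freezing thin regions avoids the fixation and dehydration that can distort extracellular spaces. Blotting can flatten cells, and evaporation can concentrate the medium, but the interval is brief and the cleft is held by many protein bridges. Nothing stated suggests drying or crushing. Thin regions do favor accessible contacts over those on cell bodies or in thick bundles. That could matter for synapse size, but width is set largely by the bridging molecules, and her model concerns cultured synapses anyway.

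Can we measure the gap well enough? We expect roughly 20 to 25 nanometers, against a tomographic resolution of roughly a few nanometers. The missing wedge blurs membranes lying parallel to the grid, but clefts seen edge-on, where both surfaces can be traced, are resolved in the favorable direction. Magnification is calibrated, and measuring between facing surfaces gives the gap that glutamate diffuses through. Round vesicles alone would be weak evidence of excitatory identity in unfixed material, but she also requires a thick postsynaptic density, which is the more useful discriminator. Finally, the pooled spread will contain some measurement error, though her two annotators will show how much comes from boundary placement.

None of these risks looks large enough to undermine the intended use. I am reasonably confident that the mean and spread will describe near-native excitatory cleft widths in these cultures, and she should go ahead as planned.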